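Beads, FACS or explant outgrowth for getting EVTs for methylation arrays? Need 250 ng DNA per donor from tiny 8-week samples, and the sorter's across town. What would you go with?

I'd go with HLA-G beads on fresh digests, provided a pilot shows you get enough cells. At about 6 pg per diploid cell, 250 ng is roughly 40,000 cells, so aim for 80,000 to 100,000 to cover extraction losses and a purity check. The smallest samples may fall short, so try two or three typical ones first.

Keep the villous tips with their cell columns, and do two or three 10-minute digests at 37°C in 0.125 to 0.25% trypsin with DNase, quenching each in serum. Filter at 40 µm and skip Percoll unless the prep is very dirty, as it costs cells. Fc block, stain with PE-conjugated anti-HLA-G (MEM-G/9) for 20 minutes in the cold, wash, then add 20 µL anti-PE beads in 80 µL buffer for 15 minutes. Wash and run over an MS column, adding a second if purity is below about 90%.

Check each eluate under the microscope with Hoechst for large, multinucleated syncytial fragments, which stain weakly for HLA-G and can co-purify. Each adds several cells' worth of DNA, flow may miss them, and a second column may recapture them. Pick them out with a micropipette or, if there are many, trial a 20 µm strainer, checking how many EVTs you lose.

Record purity by flow for every donor, because stromal and maternal cells have very different methylomes and variable carryover can look like biology. Freeze pellets in low-bind tubes, extract with a micro-scale kit, elute in about 25 µL and quantify by Qubit, since NanoDrop is unreliable at these concentrations.

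FACS is the better choice if bead purity stays low or varies between donors, especially if you expect small differences. Methylation should tolerate a few hours on ice, so cell loss is the main cost of the trip. Sort live HLA-G-positive, CD45-negative cells through a 100 µm nozzle. I'd put outgrowth last, because yields are modest and culture adds selection and possible fibroblast contamination. It makes most sense if you want to treat the cells first.

If DNA comes up short, ask whether the facility will accept 100 to 150 ng, which often works when it is intact, or consider enzymatic methyl sequencing for the whole set. Keep donors separate, and balance your groups and fetal sex across conversion batches and chips.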